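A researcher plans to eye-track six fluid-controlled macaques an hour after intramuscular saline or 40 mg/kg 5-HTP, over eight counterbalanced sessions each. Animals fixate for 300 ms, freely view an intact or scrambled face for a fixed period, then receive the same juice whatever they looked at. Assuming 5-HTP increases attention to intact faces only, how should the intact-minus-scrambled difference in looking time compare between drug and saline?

I start with what the subtraction measures. Scrambled faces capture general willingness to look at an image, so intact minus scrambled reflects the additional looking drawn by facial structure.

Could 5-HTP change thirst or motivation for juice, making looking time a measure of reward seeking? Serotonin can affect appetite, and fluid-controlled animals will differ in eagerness. But once the 300 ms fixation is complete, gaze changes neither the amount of juice nor its timing. Motivation should mainly affect how many trials are started and completed. To distort the contrast, it would have to act differently on two equally rewarded image types, and I see little reason for that. Each monkey also serves as its own control, while counterbalancing limits drift across sessions.

I also consider whether drowsiness at this dose could shorten all looking, or whether the fixed viewing period could impose a ceiling. Either would have to be pronounced to conceal a selective increase. Macaques usually look away for part of a free-viewing period, leaving room for a rise, and marked sedation would show up as failed fixations and less looking at scrambled images.

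Under the stated assumption, I expect the intact-minus-scrambled difference to be larger after 5-HTP than after saline. Looking at intact faces should rise while looking at scrambled faces stays about the same, so the difference should grow by roughly the extra time spent on intact faces. This would appear as a drug-by-image-type interaction within animals, although its size cannot be predicted from the information given.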